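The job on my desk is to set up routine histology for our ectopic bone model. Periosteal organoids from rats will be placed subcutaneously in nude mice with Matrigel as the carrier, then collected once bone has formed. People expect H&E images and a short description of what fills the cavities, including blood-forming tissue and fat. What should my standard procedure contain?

I should start with the step I cannot undo. Once a whole graft has passed through ethanol and xylene, its lipid is gone. I need that lipid because this model produces vacuoles that resemble marrow fat but fail to stain for perilipin or with Oil Red O. Retained Matrigel seems likeliest, though I cannot treat it as fact or exclude lipid that escapes detection.

My procedure will reserve a solvent-free portion of every fixed graft for cryosections, along with fatty marrow treated the same way. Adjacent sections will get Oil Red O and a perilipin antibody covering donor and host.

When the control works, two positives will mean adipocytes and two negatives will mean non-adipocytic spaces. Lipid alone will make me consider oil cysts or necrotic fat. Perilipin alone or a failed control will send me back to check processing and repeat.

For wax-only material I will use perilipin with a matching control, remembering that a negative leaves oil cysts possible. If H&E is all I get, I will record "clear vacuolar spaces of undetermined identity."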